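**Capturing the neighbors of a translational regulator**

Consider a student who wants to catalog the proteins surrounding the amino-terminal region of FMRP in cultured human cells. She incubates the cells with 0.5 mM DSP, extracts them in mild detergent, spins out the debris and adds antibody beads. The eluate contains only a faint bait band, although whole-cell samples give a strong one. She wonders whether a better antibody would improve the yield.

An antibody can capture only what remains in the extract. FMRP associates with itself and with large RNA-protein assemblies, and conventional crosslinking probably joins these into networks that sediment with the debris. The fragment tends to stay soluble at just 1–10 µM DSP, some two orders of magnitude below ordinary practice. Three halvings of her dose would still leave her above 60 µM.

She should therefore center a pilot on 10 µM, with other samples at 0, 0.5, 1, 5, 25, 50 and 100 µM. Each is treated for 30 minutes at room temperature and quenched for 15 minutes in 20 mM Tris, pH 7.5. After lysis, matching proportions of pellet and supernatant are blotted under reducing conditions for the bait and a known partner. The working dose is the last before either protein's pellet-to-soluble ratio climbs clearly above baseline.

The window is not well established across systems, and a soluble bait may simply be uncrosslinked. A non-reducing gel and a parallel pulldown without DSP will show whether links formed and whether they helped.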